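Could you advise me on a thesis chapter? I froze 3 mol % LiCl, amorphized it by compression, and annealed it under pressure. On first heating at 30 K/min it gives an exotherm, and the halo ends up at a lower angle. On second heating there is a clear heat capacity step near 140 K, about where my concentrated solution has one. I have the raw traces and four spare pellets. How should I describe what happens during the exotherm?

Go back to your first heating and magnify the region around 120 K. The exotherm and halo shift could come from either polyamorphism or relaxation. Your 140 K step cannot settle it, because pressure-amorphized LiCl can show that step even after a true polyamorphic change.

If the dense glass has its own lower glass transition before the exotherm, you have evidence for two distinct glasses. I would expect that at your composition. If both heatings instead share one large transition matching your concentrated solution, the evidence favors continuous relaxation, and you should avoid the label low-density amorphous ice.

Use two pellets to confirm the traces. Stop just after the exotherm, before crystallization, hold near 128 K for 30 minutes, cool, and rescan. Use the other two for diffraction at roughly 2 K intervals. A jump with coexisting halos backs polyamorphism. Drift is weaker evidence for relaxation, as salt-broadened halos can blend together, so commit only when both techniques agree.

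These signatures are not consistent across labs and preparation routes. Check them against pure water and a few more concentrations made your way.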